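Seeing twice as much resistant starch reported for one wholemeal as for another, a hurried reader would credit the wheat. Yet changing the lot of digestive enzyme can produce that gap, with labelled activity identical and kit controls steady. Possibly the flour impedes some lots.

Cell biologists can be misled by antimycin A, which blocks respiration. One lot can halt the division of heart-derived cells that tolerate other lots, although a stress marker rises with all of them. The cause is unidentified. Both effects follow the batch while the routine check stays level.

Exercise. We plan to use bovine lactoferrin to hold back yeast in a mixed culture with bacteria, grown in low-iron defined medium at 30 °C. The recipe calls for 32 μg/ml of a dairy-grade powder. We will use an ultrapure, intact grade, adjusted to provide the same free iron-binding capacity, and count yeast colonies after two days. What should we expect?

Solution. Binding capacity corresponds to the enzyme label and the stress marker, since it can agree while performance differs. The yeast will probably escape, and the recipe may be wrongly blamed, although mixed cultures need their own pilot.

The direction comes from knowledge of lactoferrin itself. Intact protein can be about 16-fold less antifungal than fragment-rich powder, even with less bound iron, probably because it lacks the fragments. Even if a powder's activity survives dialysis and vanishes with iron loading, fragments may still be involved. Before substituting, compare fragment profiles by SDS-PAGE at 2 and 100 μg per lane. Pilot both products untreated, depleted and loaded, up to 1,024 μg/ml, and choose the dose from the yeast counts.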